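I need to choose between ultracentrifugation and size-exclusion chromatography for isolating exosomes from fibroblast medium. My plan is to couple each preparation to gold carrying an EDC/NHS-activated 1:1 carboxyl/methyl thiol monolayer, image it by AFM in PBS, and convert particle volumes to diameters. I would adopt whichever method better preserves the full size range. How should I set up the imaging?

Change the substrate first. At least some exosomes stand taller and attach more plentifully on poly-L-lysine/glutaraldehyde mica. On your gold, their diameter comes out about half as large even when calculated from volume, and agrees less well with electron microscopy. You could badly undersize both preparations.

Give freshly cleaved mica 0.01% poly-L-lysine, then 0.2% glutaraldehyde, then 15 µL of exosomes, allowing 30 minutes each with PBS rinses. Image in PBS and estimate diameter as (D²H)^(1/3), using height H and tip-corrected width at half height D. Choose your isolation method from the mica distributions.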